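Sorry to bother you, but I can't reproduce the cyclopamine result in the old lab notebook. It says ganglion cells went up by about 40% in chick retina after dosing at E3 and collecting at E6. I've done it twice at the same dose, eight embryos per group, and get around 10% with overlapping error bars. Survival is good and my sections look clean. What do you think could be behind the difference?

My first suspect is that your embryos are getting less active cyclopamine, even at the same nominal dose. It dissolves poorly in water, so the preparation matters a great deal. I'd check these in order.

1. The formulation or delivery may differ. See whether the original used cyclopamine complexed with 2-hydroxypropyl-beta-cyclodextrin, and whether it went into the eye or over the embryo. Ethanol or DMSO stocks can precipitate on dilution. Make it from fresh powder; a common chick preparation is 1 mg/ml in 45% cyclodextrin in PBS.

2. You may be counting differently. At E6 there is a steep central to peripheral gradient in ganglion cells, so section position, marker and denominator can all change the effect size. If the old slides survive, count them blind alongside yours. This is the quickest check, because getting 10% from those too would point to scoring. See whether either of you used neurofilament-M or RA4. Both transiently label precursors of every retinal neuronal class, so a general rise in neurogenesis can look like extra ganglion cells. If so, stain spare sections and count Islet1-positive, Prox1-negative cells. Early cholinergic amacrine cells can also fit that description at E6, so exclude choline acetyltransferase-positive cells or cross-check with Brn3a.

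3. The stages may not match. E3 and E6 can each span several Hamburger-Hamilton stages, depending on the incubator and how days were counted. Stage each embryo at dosing and collection, aiming for about HH18 at dosing if the notebook doesn't say.

4. The original may overestimate the effect. Check its sample size and whether it was repeated or scored blind. Calculate a confidence interval for your treatment effect across both runs, since overlapping error bars alone don't tell you whether 40% is excluded.

For the next run, compare vehicle, your current stock, and fresh drug at the original dose and twice that. Take three or four embryos per group after 24 hours for retinal PTCH1 qPCR or in situ hybridisation, and count the rest at E6. Good survival doesn't show that the drug worked, whereas a fall in PTCH1 does.

If PTCH1 stays high, work on delivery, with intraocular injection as the fallback. If it drops clearly and matched counts still give about 10%, I'd trust your result and record it as a smaller effect than the notebook reports.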